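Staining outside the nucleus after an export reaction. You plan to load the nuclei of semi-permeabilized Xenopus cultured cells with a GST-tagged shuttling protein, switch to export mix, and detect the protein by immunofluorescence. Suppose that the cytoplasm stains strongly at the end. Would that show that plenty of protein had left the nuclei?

Interpretation: It would not, because the staining could be background left from loading. Judge export by loss of nuclear signal.

Action: Try 0.01% Triton X-100 in both the loading and export mixes. In HeLa cells, this lowers cytoplasmic background from immunostained GST cargo while nuclei still accumulate cargo and keep antibodies out, so avoiding all detergent sacrifices clarity. Frog cells may respond differently, so compare it with no blocker and with 1% BSA. Adopt Triton if the cytoplasm dims, loaded nuclei stay bright, and they exclude antibodies and cargo-sized dextran. If it causes leaks, use less or choose BSA.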